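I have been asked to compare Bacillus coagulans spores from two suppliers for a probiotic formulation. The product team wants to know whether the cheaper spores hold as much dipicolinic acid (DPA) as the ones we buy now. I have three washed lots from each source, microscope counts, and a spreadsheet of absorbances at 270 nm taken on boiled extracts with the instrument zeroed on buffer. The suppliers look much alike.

I cannot call them equivalent yet. Even spores nearly devoid of DPA can shed enough other UV-absorbing material to read high without heating. I don't know whether this species does, so every lot needs its own control.

I will halve each suspension, give one half an hour of boiling and the other an hour at 37°C, then centrifuge and subtract the unboiled A270 from the boiled. I will also test both supernatants by terbium fluorescence against DPA standards. If added DPA is recovered, the terbium difference per spore decides my recommendation.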